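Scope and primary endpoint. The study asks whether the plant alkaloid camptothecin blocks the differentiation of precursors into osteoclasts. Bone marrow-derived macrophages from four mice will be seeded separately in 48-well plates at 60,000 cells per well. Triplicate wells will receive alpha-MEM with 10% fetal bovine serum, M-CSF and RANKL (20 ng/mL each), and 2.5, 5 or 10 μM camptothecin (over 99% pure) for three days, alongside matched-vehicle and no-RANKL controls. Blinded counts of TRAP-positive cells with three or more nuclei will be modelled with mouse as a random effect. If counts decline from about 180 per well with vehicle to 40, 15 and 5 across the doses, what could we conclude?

Let's trace what a counted cell has to do. A precursor must survive, usually divide under M-CSF, respond to RANKL and then fuse with its neighbours. Our counts fall by about 78%, 92% and 97%, but losing any of those steps could produce that.

Now we add camptothecin. It traps topoisomerase I on DNA, and replication turns those complexes into double-strand breaks. Dividing cells commonly arrest or die at roughly tens to hundreds of nanomolar over a few days. We are giving proliferating macrophages 2.5 to 10 μM for three days, roughly ten to a hundred times that range or more. Serum binding and opening of the lactone ring reduce the active dose, but are unlikely to close that gap.

Would cell loss be large enough to explain the counts? Very probably, especially because fusion depends on density, so even partial depletion can sharply reduce cells with three nuclei. High purity doesn't help, since the toxicity belongs to the compound itself, and neither the vehicle nor the no-RANKL control separates death from blocked differentiation.

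We could conclude only that camptothecin reduces osteoclast yield at these doses, most likely by killing or arresting the precursors. We should expect sparse wells with dying cells. To test differentiation, we would titrate down to low nanomolar doses and measure total nuclei and viability over the same three days, using M-CSF with and without RANKL. Fewer osteoclasts and lower NFATc1 or cathepsin K expression at a dose that preserves cell numbers would support a real block.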